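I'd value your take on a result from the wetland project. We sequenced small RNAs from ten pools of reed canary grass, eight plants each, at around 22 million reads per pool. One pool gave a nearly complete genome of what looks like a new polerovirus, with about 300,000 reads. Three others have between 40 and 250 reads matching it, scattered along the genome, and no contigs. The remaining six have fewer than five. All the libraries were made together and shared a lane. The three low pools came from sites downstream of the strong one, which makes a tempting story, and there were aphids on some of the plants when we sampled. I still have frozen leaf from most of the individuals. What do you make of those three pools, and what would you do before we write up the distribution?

The reads can't settle those three, or clear the other six. Infected wild grasses can yield almost no viral small RNA, even when most of a pool is infected, so your strong pool sets no detection limit.

Index misassignment or library cross-contamination could also explain the three. Those counts are under 0.1% of the strong pool's, and leaked reads would scatter along the genome just like this. Check whether they shared an index with the strong library or sat beside it during preparation.

I would re-extract individuals from all ten pools, handling the strong pool last, and run two RT-PCR assays designed from your genome, with extraction blanks. Inspect and rinse the leaves first, since aphids can carry the virus. Sanger sequence any positives, as differences from the strong isolate would support independent infection.

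Until then, report one positive pool, three unconfirmed and six not detected by sequencing, with numbers infected undetermined. Even confirmed infections wouldn't establish downstream spread, since poleroviruses travel by aphid.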